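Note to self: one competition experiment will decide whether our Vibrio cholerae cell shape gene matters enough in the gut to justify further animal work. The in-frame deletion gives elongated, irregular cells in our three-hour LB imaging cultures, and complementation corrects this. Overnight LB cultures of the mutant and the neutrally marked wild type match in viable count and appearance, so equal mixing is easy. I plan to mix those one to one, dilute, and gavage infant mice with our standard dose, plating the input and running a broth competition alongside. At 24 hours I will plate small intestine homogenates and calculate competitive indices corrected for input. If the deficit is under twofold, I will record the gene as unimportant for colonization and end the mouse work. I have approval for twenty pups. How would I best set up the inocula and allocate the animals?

My overnight cultures are easy to match partly because the mutant looks normal in them. The defect appears after three hours of growth, and complementation ties it to the gene, so the shape difference evidently depends on growth phase. Diluting an overnight culture just before gavage would therefore send normally shaped mutants into the mice.

Would they become misshapen soon enough for that to be harmless? Twenty-four hours allows many divisions, so a defect in intestinal multiplication should still show. But changing shape requires new wall growth, probably a lag and several doublings, while passage through the stomach and first contact with bile and mucus begin within an hour or two. Much of the inoculum is lost early. If shape matters for surviving that passage or swimming into mucus, the mutant could get through before its defect appears. I could then measure an index near one and end the project without having tested that step.

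The other risks look smaller. Plating the input corrects modest mixing errors, the marker is neutral, and the broth competition will expose a general growth disadvantage, though it cannot reveal a missed barrier in the gut. Animal numbers leave some room as well. If the standard deviation of the log index is about 0.3 in base ten, ten pups give a 95% interval of roughly 1.6-fold either way. Twenty would narrow that only to 1.4-fold, so the second ten are better spent on cells that arrive misshapen.

I will give ten pups the overnight mixture and ten a mixture of three-hour cultures, randomized within litters, at the same viable dose and each with its own input plating and broth competition. Because elongation changes the relation between turbidity and colony count, I will calibrate the growing cultures by plating beforehand, and I will confirm their shapes at gavage. I cannot predict whether the groups will differ. I will end the mouse work only if the intervals from both exclude a twofold deficit.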